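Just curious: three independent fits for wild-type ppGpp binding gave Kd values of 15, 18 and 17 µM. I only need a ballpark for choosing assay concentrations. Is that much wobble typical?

Yes, that is typical, and in fact it's good agreement. Your values average about 17 µM with a standard deviation of 1.5 µM, or roughly 9%. Independent Kd measurements often differ by 20 to 30%, so there's no need to repeat anything.

For simple single-site binding, I'd choose ppGpp concentrations this way:

1. To detect changes in affinity or competition, use 15 to 20 µM, which gives about half occupancy.
2. For near saturation, use 150 to 200 µM, which gives about 90%.
3. For a full curve, run twofold dilutions from 500 µM down to about 1 µM, plus a zero.

These figures refer to free ppGpp, so keep the protein at about 1 to 2 µM or below, or allow for the ligand it binds. Keep magnesium, salt and temperature close to your binding conditions, since they can shift the Kd by more than the wobble you're seeing.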